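A broth screen is meant to tell you which compounds stop bacteria growing. Try plant flavonols on Staphylococcus aureus, though, and you may find inhibition at a middling concentration and growth at a higher one, possibly because the compounds aggregate. Test only the top dose and you discard an active molecule.

Agar tests can mislead too. You put an oily peptide in a well and look for a halo where bacteria can't grow. A modest load makes one, while a heavy load may make none, for reasons unknown. What these cases share is a pattern: with poorly soluble things, supplying more needn't achieve more.

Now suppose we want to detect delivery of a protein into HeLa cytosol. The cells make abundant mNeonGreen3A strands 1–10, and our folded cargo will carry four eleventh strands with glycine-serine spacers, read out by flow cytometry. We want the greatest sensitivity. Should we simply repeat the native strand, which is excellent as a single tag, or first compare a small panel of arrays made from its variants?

Notice that we have built a high dose into one molecule. However little cargo arrives, each strand has three greasy neighbours, and such neighbours tend to bury themselves in one another. The strands correspond to our antibacterial compounds, and the glow to the halo. Here the response stalls without reversing: four native copies give about 1.3 times the signal of one, probably because they self-associate. We could blame poor delivery for what is really a poor label.

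So take the second route. Dilution helps the microbiologist, but it cannot part strands on one chain, and we must change the strand. Keep positions 1–13 of each repeat, discarding an aspartate and two methionines that contribute little to the fold. Add one or two aspartates at the end, so that neighbours may repel, and try each version with and without tyrosine at position 12. Then express them as arrays beside the native array, and choose by brightness relative to a reference fluorophore from the same transcript.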